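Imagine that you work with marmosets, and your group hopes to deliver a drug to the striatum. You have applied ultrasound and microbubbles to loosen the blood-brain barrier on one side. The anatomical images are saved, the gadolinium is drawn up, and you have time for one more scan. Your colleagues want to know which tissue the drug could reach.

Choose T1-weighted 3D variable-flip-angle turbo spin echo, known as T1-SPACE, starting near TR 700 ms and TE 6.4 ms, and trace what enhances. Why that sequence? MPRAGE's anatomical contrast can camouflage a weak leak. FLASH calms the background, but that gets you only halfway, because vessels still shine. With SPACE, flowing blood fades along the echo train while escaped gadolinium keeps tissue bright. Not every laboratory finds an advantage, so try it beside gradient echo in your own animals, and remember that slow veins may survive the suppression.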